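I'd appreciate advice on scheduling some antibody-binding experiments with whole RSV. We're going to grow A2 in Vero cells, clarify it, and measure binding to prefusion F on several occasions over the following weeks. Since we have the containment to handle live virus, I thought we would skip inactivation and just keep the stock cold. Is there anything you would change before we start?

Yes, I'd change the storage. Skipping inactivation won't preserve your target. At 4 °C, the prefusion share of this kind of stock drops steeply in a day and is close to nothing by the third, and a total F assay won't warn you.

Begin with the harvest, because stocks can be poor from the outset, especially sonicated ones. Use a multiplicity of 0.1–0.5, collect at 60–63 hours, and scrape and clarify in the cold with no sonication. Do any experiment needing unfixed virus that day.

Put the rest straight into about 0.05% formaldehyde at 25 °C for 24 hours. Then dialyze into 550 mM sodium chloride, aliquot, store at −80 °C and verify inactivation. This material loses prefusion F more slowly. Freezing unfixed virus is tempting, but how well that preserves the epitope is unknown.

To follow quality, titrate samples alongside stabilized prefusion F in a sandwich ELISA, and divide the concentration read with AM22 by that read with motavizumab. Schedule the live-virus work for harvest day, and use the fixed aliquots for everything later.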